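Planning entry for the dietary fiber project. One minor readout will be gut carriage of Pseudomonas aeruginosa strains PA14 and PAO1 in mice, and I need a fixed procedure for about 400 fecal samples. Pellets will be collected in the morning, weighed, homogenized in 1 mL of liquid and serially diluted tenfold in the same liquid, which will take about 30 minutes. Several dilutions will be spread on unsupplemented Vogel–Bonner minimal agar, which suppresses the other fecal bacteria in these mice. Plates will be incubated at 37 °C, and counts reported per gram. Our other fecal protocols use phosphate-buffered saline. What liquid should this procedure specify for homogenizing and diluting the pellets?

The liquid has one job, which is to keep the number of living cells unchanged between the pellet and the plate. It helps to follow a sample through those 30 minutes and ask where cells could be gained or lost, and whether that would differ between strains or diets.

Gains would come from growth. Broth would encourage it, but phosphate-buffered saline supplies no carbon source. The pellet brings some nutrients of its own, although half an hour at room temperature leaves little time for cells from feces to resume dividing. Losses would come from osmotic shock or an unsuitable pH. Buffered saline guards against both, and it also evens out differences in fecal acidity caused by fiber fermentation. It lacks magnesium, which supports the outer membrane of Pseudomonas, but it contains no strong chelator such as EDTA, and both strains should tolerate this short exposure.

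Next, consider what the liquid carries onto the plate, because a fault there would affect every sample alike. Vogel–Bonner agar selects partly by offering citrate as the carbon source. A diluent containing peptone could feed the organisms you want suppressed, whereas a little salt and phosphate adds nothing important to a medium already rich in phosphate. PA14 and PAO1 both make their own amino acids and vitamins, so neither needs a supplement from the diluent.

Finally, diet may change pellet texture and water content. Homogenizing deals with the texture, and water content affects the weight whichever liquid you choose. Neither gives a reason to depart from the buffer your laboratory already prepares.

Specify sterile phosphate-buffered saline, pH 7.4, for both homogenizing the pellets and making the tenfold dilutions, just as in your other fecal protocols. I am confident it suits both strains under these conditions, and the procedure can stand as written.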